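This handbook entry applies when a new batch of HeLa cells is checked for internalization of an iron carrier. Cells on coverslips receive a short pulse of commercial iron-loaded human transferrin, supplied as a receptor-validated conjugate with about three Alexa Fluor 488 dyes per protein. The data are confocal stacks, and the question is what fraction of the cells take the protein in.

1. Divide labels per protein by iron atoms per protein to confirm that imaging suits the reagent. Ferritin-GFP can give only about one tag per thousand atoms, and its tag may impede uptake, so it calls for rescue testing in iron-starved tissue. This conjugate has three dyes for two atoms and binds its receptor, so use the standard fluorescence assay.
2. Incubate cells in serum-free medium for 30 minutes, because serum transferrin competes for receptors.
3. Add conjugate at 25 micrograms per milliliter for 10 minutes at 37 °C, which allows it to reach endosomes.
4. Run one coverslip without conjugate and another with a hundredfold excess of unlabeled iron-loaded transferrin. These reveal autofluorescence and nonspecific uptake.
5. Chill, wash briefly with acidic buffer, and fix. Cooling halts recycling, while the wash removes surface signal.
6. Image at constant settings and count cells with internal puncta above the controls. Provided known positive cells stain, a dark cell can be read as taking up little transferrin. Record this as internalization, since the dye follows the protein.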